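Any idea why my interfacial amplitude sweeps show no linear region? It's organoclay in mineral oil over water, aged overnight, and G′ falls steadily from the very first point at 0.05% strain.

Most likely the linear region lies below your first point. Aged clay films are often brittle and can start softening at around 0.01% strain. I'd check the possibilities in this order:

1. The sweep starts too high. On a fresh film, begin at 0.001 to 0.005%, or as low as gives a clean signal, at about 1 rad/s. Torque control may work better there.

2. The film is damaged before or during the first point. Age it with the geometry in place, disable any preshear, and keep overnight monitoring sparse and gentle. Hold a small amplitude for ten minutes before sweeping: a rising G′ suggests recovery or continued ageing, while a falling one suggests breakdown.

3. You're measuring a bulk gel or sediment. Organoclay can gel mineral oil or settle onto the interface overnight. Repeat with twice the oil depth. A true film should change little, so if the modulus rises substantially, lower the concentration or spin out the aggregates.

Compare the raw torque with a clay-free blank too, so that you don't interpret points near the noise floor.

If no plateau appears at the lowest reliable amplitude, report the linear limit as below that value and quote G′ at a stated strain. Small-stress creep tests are a useful alternative for locating yield.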